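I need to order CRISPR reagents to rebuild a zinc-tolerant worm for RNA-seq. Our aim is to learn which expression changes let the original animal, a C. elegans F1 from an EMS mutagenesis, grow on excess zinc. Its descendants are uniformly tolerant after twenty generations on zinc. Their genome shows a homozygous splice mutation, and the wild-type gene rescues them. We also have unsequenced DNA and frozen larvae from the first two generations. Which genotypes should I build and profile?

Best answer: Profiling only the splice mutant could give you expression data for a genotype your founder never had. That F1 may have carried two recessive loss-of-function alleles, both heterozygous. Passage on zinc can fix one that works alone when homozygous and let an essential-gene partner drop out, so uniform tolerance and rescue settle nothing about the founder. Before ordering, sequence the early DNA and the parent, keeping heterozygous variants. This scenario rests on little evidence, so compare candidate double heterozygotes with each single heterozygote at the original zinc dose. Profile whichever reproduces the founder, with the others and wild type as controls.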